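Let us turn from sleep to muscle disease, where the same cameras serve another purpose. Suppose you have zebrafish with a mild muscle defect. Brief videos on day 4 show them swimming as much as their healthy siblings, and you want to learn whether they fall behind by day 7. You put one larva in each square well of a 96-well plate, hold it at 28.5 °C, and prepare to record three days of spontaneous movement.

Every point on your curve will come from a fish living in about 650 microliters of dilute salt solution. Leave that well open, and water escapes while salt stays. Concentration scales as one over the fraction of water remaining, so with four fifths left, you have five fourths the concentration. Refill daily, and you add a sudden dilution and a startled fish. If your mutants then slow down, is that disease progression, or poorer tolerance of your routine?

So seal the plate. Fill to the rims, dry them, and press clear qPCR film around every well. Won't the larvae suffocate? At these ages, in these wells, they show no evident harm. Your practical cost is bubbles, which interfere with tracking. Load extra animals, and reject wells with bubbles at either end of the run, along with any that leak. Calibrate detection through the film, then leave it closed.

Sealed larvae reportedly stay vigorous longer, though how much, and whether salt explains it, remain unsettled. Check your own line against refilled siblings, and make sure healthy controls still swim strongly on the last day.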